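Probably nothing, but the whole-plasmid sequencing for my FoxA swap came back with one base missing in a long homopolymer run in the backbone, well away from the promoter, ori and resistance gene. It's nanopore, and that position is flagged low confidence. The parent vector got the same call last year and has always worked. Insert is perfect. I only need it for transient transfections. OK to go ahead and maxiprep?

Yes, go ahead and maxiprep. Miscounting long homopolymers is a classic nanopore error, and your working parent vector gave the same call. Even if the base really is missing, it shouldn't affect a transient transfection from that position, so there's no need to resequence.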